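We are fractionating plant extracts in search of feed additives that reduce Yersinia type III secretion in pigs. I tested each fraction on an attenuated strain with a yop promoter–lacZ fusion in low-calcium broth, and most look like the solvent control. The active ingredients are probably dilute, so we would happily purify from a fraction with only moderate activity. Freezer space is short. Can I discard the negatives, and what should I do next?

Calling those fractions inactive could throw away the very ones you want. A fraction that halves secretion may give normal LacZ activity, because the feedback that lowers yop transcription seems to engage only at about 70% inhibition or above. A gentler cutoff is unlikely to bring it back.

Keep everything, and test every fraction for exported protein. Treat a YopM–β-lactamase strain in low calcium for two hours at 37 °C, then pellet the cells. Add 10 µl of supernatant to 10 µl of nitrocefin at 500 µg/ml, and measure absorbance at 490 nm half an hour later. Subtract blanks for plant pigments and allow for culture density. Inhibition equals 1 − (fraction − secretion-null)/(solvent − secretion-null).

Aim to resolve about 30% inhibition above replicate noise. Purify from reproducible positives whatever their LacZ result, once you have excluded toxicity and β-lactamase inhibition and checked native Yops on gels.

The threshold is only loosely established. You can locate yours by comparing LacZ with gels over dilutions of known inhibitors, including a partial one.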